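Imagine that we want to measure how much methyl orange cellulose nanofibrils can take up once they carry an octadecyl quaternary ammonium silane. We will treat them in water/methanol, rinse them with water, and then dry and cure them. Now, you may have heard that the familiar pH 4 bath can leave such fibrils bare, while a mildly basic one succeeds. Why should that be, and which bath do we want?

The effect is established for one kind of nanofibril at least. After pH 4, virtually no silane remains. After pH 8, the fibrils are positive and the silane withstands washing, although you also get particles around 10 µm across.

The reason is less certain. Probably the silane condenses at pH 8 before the rinse can remove it. Or the fibrils, being negative above roughly pH 4, may just adsorb more of it. Either way, for our methyl orange experiment, we premix the silane at pH 8 for two hours and stir it with the fibrils for twenty-four.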